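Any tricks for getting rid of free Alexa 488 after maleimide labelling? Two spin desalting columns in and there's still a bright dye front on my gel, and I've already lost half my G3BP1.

Run it once over a proper size exclusion column, such as a Superdex 200 Increase 10/300, which separates dye far better than spin columns. Use about 300 mM NaCl with 1 mM DTT at pH 7.5 and collect into low-binding tubes, since G3BP1 can condense or stick at low salt, which may explain your losses.

If you have too little left to tolerate the dilution, dialyse in a small 10 kDa cutoff device against the same buffer, cold and dark, with three changes over a day. Dye removal resin is faster but can cost more protein.

First, though, compare the front with the protein band in an unsaturated scan of an unfixed gel. A few percent free dye is usually fine for imaging, although partition measurements and FCS need cleaner material. Run an unboiled lane too, since heating can release some conjugated dye. If free dye survives size exclusion, it is probably stuck to the protein, so bind the G3BP1 to a little anion exchange resin at moderate salt (or nickel resin if His-tagged), wash extensively and elute.

Next time, use just 1 to 1.5 equivalents of dye and quench with DTT. Condensate imaging needs only 1 to 5% labelled protein, so your remaining half may go a long way.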